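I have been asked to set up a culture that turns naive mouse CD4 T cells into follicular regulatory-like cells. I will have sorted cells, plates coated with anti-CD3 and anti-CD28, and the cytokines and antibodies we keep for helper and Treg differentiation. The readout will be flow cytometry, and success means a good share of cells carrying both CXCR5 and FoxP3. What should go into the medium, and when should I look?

My first instinct is to combine our Treg and Tfh recipes, but each would cost me a marker. Added IL-2 suppresses CXCR5, and IL-6 with IL-21 leaves hardly any FoxP3 by day 3.5. TGF-β given early brings up both, so it is the only cytokine I need.

I will coat flat-bottom 96-well plates with 2 µg/mL of each activating antibody and seed 4×10⁴ cells in 200 µL. TGF-β goes in immediately at 5 ng/mL, since a day's delay would give me FoxP3 with almost no CXCR5. Anti-IFN-γ and anti-IL-4 go in with it, at a conventional 10 µg/mL each that I may have to titrate.

Should I block the cells' own IL-2? No, it supports FoxP3 without shutting off CXCR5, and blocking it has no established benefit for double-positives.

I can expect around 40% on day 3.5, gated against a well lacking TGF-β. If someone wants human cells later, that will need its own test. For this job, I am using TGF-β and the two blockers from the moment of seeding.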